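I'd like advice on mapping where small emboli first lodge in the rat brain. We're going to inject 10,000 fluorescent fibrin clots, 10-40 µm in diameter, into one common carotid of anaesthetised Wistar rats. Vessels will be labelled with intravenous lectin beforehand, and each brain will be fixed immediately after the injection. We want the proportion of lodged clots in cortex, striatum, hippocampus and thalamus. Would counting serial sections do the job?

Yes, serial sections will answer this. Fibrin clots of this size can become undetectable in rat brain by the next day, which matters when animals survive to later sampling times. You are fixing immediately and asking only about initial lodging, so your schedule fits.

Cut evenly spaced sections through the brain, register them to an atlas, and count clots within lectin-labelled vessels using the same rules throughout. For each rat, divide each regional count by the total. Report those proportions alongside counts per sampled volume, and proceed with the experiment as planned.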